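Can stubbornness look like curiosity? It can when a learning task counts every choice of the less valuable option as exploration. After the rewards switch, a person who keeps picking the former winner from habit earns a high exploration score.

A good gene-silencing RNA can be misjudged too. Its failure is measured by how much a reporter still glows, but long target inserts can leave extra glow, possibly through altered RNA folding. Both scores have an unacknowledged second ingredient.

Exercise

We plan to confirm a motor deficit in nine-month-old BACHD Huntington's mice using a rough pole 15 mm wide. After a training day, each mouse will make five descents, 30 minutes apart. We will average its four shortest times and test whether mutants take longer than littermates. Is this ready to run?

Solution

Descent time may have its own second ingredient, corresponding to habit or insert length: sliding. A mouse that loses its grip could arrive early, and keeping the shortest trials would favour those very descents. A test for slowing alone would then find nothing wrong.

Revise the plan. BACHD mice aged 2 to 12 months can descend faster than controls despite rotarod deficits, although sliding is an unproven explanation. Not every laboratory finds the same pattern, so run a pilot. Make the test two-sided, film each trial, and tally slides and falls. Repeat the analysis on controlled descents only, state how many trials each genotype loses, and interpret times beside the error counts.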